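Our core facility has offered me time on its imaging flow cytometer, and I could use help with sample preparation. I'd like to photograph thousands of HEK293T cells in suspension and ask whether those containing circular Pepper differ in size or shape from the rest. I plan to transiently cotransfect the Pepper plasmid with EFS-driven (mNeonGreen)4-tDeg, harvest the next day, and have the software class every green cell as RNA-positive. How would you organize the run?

Move the reporter from EFS to UbC before you prepare any samples. In transiently transfected HEK293T cells, the EFS construct is bright without Pepper, and the RNA raises its fluorescence only about twofold. Your software would therefore class cells as RNA-positive simply because they had taken up the reporter. A camera cannot fix this, because the background is real fluorescent protein inside the cells, and raising the threshold would discard true positives along with it. UbC gives a nearly dark background and roughly tenfold activation, which is a much better basis for a gate.

Here is how I would proceed.

1. Cut miniCMV out of Addgene #129402 with MluI and HindIII, and insert UbC.
2. Seed 24-well plates a full 24 h before transfection, with enough wells to supply the cell concentration your facility requests.
3. Prepare triplicate samples of the UbC reporter with circular Pepper (Addgene #129405) and triplicates without it. Use 500 ng of each plasmid and 1.5 µL Lipofectamine 3000 in Opti-MEM per well.
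4. Give the cells fresh medium at 5 h, and harvest 24 h after that.
5. Trypsinize, wash and resuspend in cold PBS. Acquire focused single cells in the green channel closest to FITC 525/40, keeping the laser power the same throughout.
6. Calculate activation as mean intensity with Pepper divided by mean intensity without it. Look through the no-Pepper image gallery to see the background, which should be nearly dark.
7. Place the positive gate above the reporter-only population. Untransfected cells are the wrong reference for this, since they contain no reporter and cannot show what it contributes without the RNA.

Book the instrument for when the UbC plasmid is ready, and compare size and shape across that gate in the Pepper-transfected samples.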